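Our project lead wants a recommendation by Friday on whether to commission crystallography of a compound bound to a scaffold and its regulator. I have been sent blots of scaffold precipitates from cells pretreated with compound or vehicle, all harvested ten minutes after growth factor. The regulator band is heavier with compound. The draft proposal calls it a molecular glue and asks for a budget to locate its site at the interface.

A quick approval would treat extra recovery as proof of tighter binding, and could fund a search for a site that does not exist. The vehicle cells may simply have lost their complex. EGF rapidly empties KSR1 of calmodulin, while CGS9343B preserves the starting amount without adding to it. That is known only from a narrow, overexpressed setting, but it would look just like my blots, since such differences can outlast the bead incubation.

I will first request a compound-free series at 0, 1, 5 and 10 minutes. Next I need three independent repeats of vehicle and compound, before and after growth factor. With regulator divided by scaffold and resting vehicle set to 1, I will compare the stimulated-minus-resting changes.

If both start near 1 and only vehicle drops, the compound prevents release. I would then check receptor activation, because an upstream inhibitor could do that. If compound raises resting binding, a glue is more plausible. Neither outcome proves direct stabilization, so I will recommend holding the budget until we have these controls and a purified-protein binding test.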